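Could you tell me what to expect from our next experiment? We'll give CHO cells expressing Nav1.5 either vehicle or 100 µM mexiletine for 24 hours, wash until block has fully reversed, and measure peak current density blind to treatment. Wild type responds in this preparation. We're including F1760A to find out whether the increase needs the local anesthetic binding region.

Leftover drug could hide an increase, but washing to full reversal deals with that.

I'd look harder at borrowing a mutation from work on a fast effect to explain a slow one. The two effects can involve differently shaped forms of a protein, and a side chain essential in one may hardly touch the drug in the other.

F1760 dominates acute block, but probably contributes little when mexiletine meets a channel on its way to the membrane. Expect your mutant's current to rise, which would tempt you to rule the region out incorrectly.

The substitution that eliminates this increase is Y1767A, so make it your primary mutant. Split each transfection between drug and vehicle, and hold near −140 mV, checking that every construct is fully available. Treated-to-vehicle ratios should exceed one for wild type and F1760A and sit near one for Y1767A. Test that difference between constructs directly, and describe it as supporting a role for binding, which these recordings don't measure.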